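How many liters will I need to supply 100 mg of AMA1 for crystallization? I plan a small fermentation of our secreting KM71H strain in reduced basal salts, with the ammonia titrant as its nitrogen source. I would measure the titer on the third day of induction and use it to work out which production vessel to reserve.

That titer could badly understate what the cells make, because AMA1 in such cultures can suddenly be degraded to nothing. I'll follow ammonium and run reducing gel samples every few hours. If the band appears and then disappears, a bigger vessel is no answer. I'll first test 5 g/L ammonium chloride from the start, as a promising fix, against 5.5 g/L sodium chloride and an unsupplemented culture, which must lose product again for the test to count. I'll calculate the volume from intact protein once it lasts to harvest.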